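Yeast's ADH2 promoter drives strong expression on ethanol, yet is weak when cells reach ethanol by exhausting glucose in minimal medium. Possibly they can make little protein by then. The fuel is the same, but the route differs.

Likewise, a cancer line kept for days in low serum can barely form colonies in agar containing full serum, for unknown reasons. In both cases, earlier nourishment shows through a later measurement.

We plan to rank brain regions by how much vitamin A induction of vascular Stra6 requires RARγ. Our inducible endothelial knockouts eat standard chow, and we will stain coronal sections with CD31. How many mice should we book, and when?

These mice also bring a nutritional past.

| Case | History | Readout |
|---|---|---|
| Yeast | Glucose exhaustion | Weak expression |
| Cancer cells | Low serum | Few colonies |
| Mice | Vitamin A before deletion | Lingering Stra6 |

Here history raises the signal for weeks, probably through surviving protein. Regions retaining most would seem least dependent, however many mice were used.

Book future litters, so that deletion can precede induction. Feed vitamin A-free diet from embryonic day 14, monitoring health. Give 2 mg tamoxifen daily for three days at four weeks, restore 14,000 IU/kg at five to recover control expression, and collect at six. Start with six or seven refed mice per genotype, plus depleted mice of both genotypes for each region's baseline.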